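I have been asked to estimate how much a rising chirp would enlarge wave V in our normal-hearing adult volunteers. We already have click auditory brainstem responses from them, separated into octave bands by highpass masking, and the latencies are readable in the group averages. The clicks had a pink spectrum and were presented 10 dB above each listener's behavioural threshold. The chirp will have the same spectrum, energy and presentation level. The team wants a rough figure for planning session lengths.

Can I simply shift the click bands and add them? With loud stimuli, that would overpredict. Intense low frequencies also excite the cochlear base, and a chirp probably staggers that drive against the base's own frequencies, shrinking its response, especially with pink spectra. But our stimuli are only 10 dB above threshold, so the low frequencies are too weak to drive the base appreciably. The usual estimate will do. I will shift each band by the chirp's timing at its centre frequency, sum the bands, and compare wave V with the unshifted sum.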